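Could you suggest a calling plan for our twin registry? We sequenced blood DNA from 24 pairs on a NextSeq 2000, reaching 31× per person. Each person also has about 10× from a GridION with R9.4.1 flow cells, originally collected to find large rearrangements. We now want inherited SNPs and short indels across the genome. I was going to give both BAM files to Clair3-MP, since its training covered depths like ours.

Use only the NextSeq reads for this job. They already give clean evidence, which thin Nanopore coverage muddies with conflicting alleles in homopolymers and short repeats. Expect roughly triple the error from combining, with indels hit hardest, despite the matching training. Combining would pay if Illumina fell below about 15×, or if Nanopore neared 30× and you wanted SNPs or duplicated regions.

Experience differs among labs, so run both options on a truth sample outside the training set, downsampled to your depths, and score SNPs and indels separately.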